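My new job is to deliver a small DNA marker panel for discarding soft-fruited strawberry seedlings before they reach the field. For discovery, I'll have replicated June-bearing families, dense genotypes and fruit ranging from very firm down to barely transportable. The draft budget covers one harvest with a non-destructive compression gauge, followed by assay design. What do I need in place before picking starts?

I can't design assays without associations, so the phenotype comes first. The gauge is tempting because it is objective. Yet in families this varied, trained assessors' skin and flesh scores reveal markers that a compression tester misses. A quick check that gauge and fingers agree won't protect me, since the gap exists despite a positive correlation.

It isn't established that every population or gauge behaves this way. With only one harvest, I need both measurements from the start.

I'll train assessors on two nine-point scales, fragile to strong skin and soft to firm flesh. We'll take three ripe primary or secondary berries per plant where available, gauge them, then score them that day. I'll test date, assessor and block in mixed models and keep adjusted means weighted by replication.

Before ordering assays, I'll compare heritability, dividing genotypic variance by the sum of itself and residual variance over replicate number. I'll also correlate genomic predictions with held-out means across 100 random 80:20 splits. Unless the gauge matches the scores on both, I'll look for my candidate markers with the scores.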